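A marker is known to be specific only among the alternatives that someone has examined. The protein MPP8, for instance, is a popular tracer for HUSH, a molecular machine that silences genes. It also settles on chromosomes without HUSH, so more tracer can accompany less machine.

Whole cells invite the same mistake by a different route. The molecule CD4 helps to tell T cells from B cells in mice. In a rat's spleen, a large group of B cells wears it too, swelling the apparent T-cell census.

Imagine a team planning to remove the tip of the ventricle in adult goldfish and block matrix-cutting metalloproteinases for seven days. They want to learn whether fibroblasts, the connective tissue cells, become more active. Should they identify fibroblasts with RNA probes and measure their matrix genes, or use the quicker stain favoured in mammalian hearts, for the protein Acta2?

Acta2 would be crossing species, like CD4, and could increase without the thing it represents, like MPP8. Fibroblasts might then receive credit for their neighbours' response.

A relative of the goldfish sharpens the warning. In resected zebrafish hearts, this treatment yields extra Acta2-positive cells that lack a col1a2 fibroblast label. And, as neither analogy could foretell, zebrafish fibroblasts switch on the matrix genes postnb and fn1a/b without detectably raising acta2. Even "myofibroblast-like", implying a resemblance to activated fibroblasts, claims too much there.

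Goldfish may differ, so the team should choose the probes. They should locate fibroblasts with col1a2 or tcf21, exclude the heart's lining with an endothelial marker, and measure fibroblast numbers and matrix gene expression. Adding Acta2 to those sections should reveal what share of stained cells outside vessels are really fibroblasts.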